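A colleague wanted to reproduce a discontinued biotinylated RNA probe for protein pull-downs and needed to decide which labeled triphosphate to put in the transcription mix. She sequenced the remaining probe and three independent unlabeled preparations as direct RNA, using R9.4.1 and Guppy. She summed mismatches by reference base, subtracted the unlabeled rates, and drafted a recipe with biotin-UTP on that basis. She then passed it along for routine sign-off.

The choice of UTP is not yet justified. Biotinylated C also produces its largest summed increase at U, the base most prone to miscalls, and her subtraction preserves that increase.

She should instead subtract the unlabeled mean separately at every position, using mismatches / (matches + mismatches), and order positions by the excess. If C dominates the uppermost 5% compared with the lowest 5% and the probe's composition, biotin-CTP is the better choice. Because this ranking has limited validation, she should verify it on small batches made with each triphosphate.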